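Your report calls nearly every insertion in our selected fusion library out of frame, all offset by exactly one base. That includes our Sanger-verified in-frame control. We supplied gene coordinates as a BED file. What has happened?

This is almost certainly a coordinate error in our analysis, most likely from reading your BED starts as one-based. BED counts from zero, so a gene beginning at base 101 in GenBank or GFF is listed as 100. Missing that conversion shifts the frame by exactly one base. Your verified control shows the same shift, so there is no reason to suspect the library.

The quickest check is to compare the control gene's BED start with its GenBank coordinate. If it is one lower, your file is correct, and we need to add one to the starts on import, leaving the ends unchanged. If they match, the file is already one-based and may have been converted again.

Strand is also informative. Minus-strand genes begin at the BED end coordinate, so a start error usually spares them. If both strands are affected, either we calculated frame from the left edge of every gene, or our junction position is off by one. Comparing the control's reported junction with your Sanger trace will distinguish those.

Please set the current frame calls aside and send us that trace. We should rerun from the existing reads, confirming that the control and most insertions on each strand come out in frame. No new sequencing is needed, but any gene lists filtered by frame will need regenerating.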